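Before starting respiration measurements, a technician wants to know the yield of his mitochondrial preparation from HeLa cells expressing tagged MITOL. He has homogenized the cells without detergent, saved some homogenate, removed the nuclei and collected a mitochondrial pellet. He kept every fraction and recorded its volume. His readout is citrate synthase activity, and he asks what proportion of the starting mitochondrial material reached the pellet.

A yield calculation assumes that the measured molecule travels with its organelle. That assumption can fail when the readout is MITOL, which may leave the outer membrane during fractionation, possibly through extraction by cytosolic p97. Although these cells express MITOL, the molecule being measured is citrate synthase. It is enclosed in the matrix, behind two membranes and beyond the reach of that extraction. The usual activity balance applies, with no need for a p97 inhibitor.

The calculation follows from how the signal arises. With substrates in excess, the initial reaction rate is proportional to the enzyme in the cuvette. If an aliquot of volume v, taken after a dilution of factor D, gives a background-corrected rate r, then a fraction of total volume V contains the activity

A = r × D × V/v.

First, treat an aliquot of every fraction with the same concentration of Triton X-100, so that substrates can reach all the enzyme. Second, record the background rate without oxaloacetate, add oxaloacetate, and subtract the background from the initial linear rate. Keep the assay volume and temperature constant. Third, calculate A for the homogenate, nuclear pellet, mitochondrial pellet and supernatant, allowing for the homogenate that was set aside.

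Centrifugation only redistributes the enzyme, so the fourth step is to check that

A(homogenate) ≈ A(nuclear pellet) + A(mitochondrial pellet) + A(supernatant).

A clear shortfall suggests lost material, lost activity or a volume error. When the totals agree, finish with

Yield = A(mitochondrial pellet)/A(homogenate).

The remaining activity has its customary meaning. In the nuclear pellet it mainly represents unbroken cells and trapped mitochondria, and in the supernatant it represents mitochondria that ruptured or failed to sediment. Both are real losses from the preparation, so the technician can report the ratio as his yield.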